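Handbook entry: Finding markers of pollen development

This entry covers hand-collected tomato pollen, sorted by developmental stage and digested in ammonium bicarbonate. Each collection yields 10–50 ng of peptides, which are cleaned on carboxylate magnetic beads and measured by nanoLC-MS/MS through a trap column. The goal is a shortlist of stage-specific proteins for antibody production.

1. Bring digests to 0.01–0.1% polyethylene glycol (equal parts PEG 200, 400, 600, 3000, 4000 and 8000) before adding beads. This can outweigh clean-up losses that might otherwise hide markers.
2. Avoid SDS as the carrier, because tolerance shrinks with input. The beads handle 5% at 250 ng, but at 10 ng expect 1% to erase roughly three quarters of identifications.
3. Test 0, 0.01 and 0.1% PEG against unprocessed clean digest in triplicate, since evidence on dose is slim. Adopt the lowest giving full benefit.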